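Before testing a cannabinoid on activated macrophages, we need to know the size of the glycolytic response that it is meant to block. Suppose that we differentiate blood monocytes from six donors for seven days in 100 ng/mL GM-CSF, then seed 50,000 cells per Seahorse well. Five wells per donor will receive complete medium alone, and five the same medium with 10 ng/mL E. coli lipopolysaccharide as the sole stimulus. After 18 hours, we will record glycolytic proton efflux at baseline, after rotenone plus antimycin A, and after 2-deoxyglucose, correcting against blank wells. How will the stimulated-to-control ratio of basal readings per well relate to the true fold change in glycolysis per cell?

The Seahorse measures acidification by the cells in each well. Allowing for buffering and subtracting the contribution of respiratory CO₂, estimated with the help of rotenone and antimycin A, leaves glycolytic proton efflux, which closely tracks lactate export. Its collapse after 2-deoxyglucose confirms the source. Each basal reading is therefore the rate per cell multiplied by the number of living cells, and that number cancels in the ratio if the groups stay matched.

Could lipopolysaccharide kill enough cells to spoil the match? At 10 ng/mL for 18 hours it is a modest activating dose that human macrophages tolerate well. Substantial killing generally needs a second insult, such as an inflammasome trigger or caspase inhibition, and none is present. These cells also barely divide, so the controls will not outgrow them. Even a 5% loss would only turn a true twofold rise into 1.9-fold.

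The per-well ratio will thus closely approximate the true fold change per cell. Average the five wells per condition, calculate each donor's ratio and summarise across the six donors.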